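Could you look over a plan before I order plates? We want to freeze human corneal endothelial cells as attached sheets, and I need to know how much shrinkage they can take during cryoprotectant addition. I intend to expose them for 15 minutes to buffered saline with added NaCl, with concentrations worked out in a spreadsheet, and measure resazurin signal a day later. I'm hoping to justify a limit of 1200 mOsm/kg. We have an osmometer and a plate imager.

Add a sucrose arm, and match it to the NaCl arm by measured osmolality. Attached bovine pulmonary artery endothelial cells survive 15 minutes in sucrose less well than in NaCl of the same calculated osmolality, although labs differ in what they find. If your corneal cells share that gap, salt alone would give too generous a limit.

Use one plate, with both solutes at 1200 and 1700 mOsm/kg, plus isotonic controls. Read replicate wells with resazurin and wash out the dye. Expose them for 15 minutes and return them to isotonic buffer, washing identically and imaging before and after. Read again at 24 hours. Yield is each well's final-to-initial ratio divided by that of the controls.

If yields agree, keep one solute for that range and continue measuring osmolality. If they differ and cells have detached, repeat with gentler exchanges. If a gap persists either way, run both from 500 to 4000 mOsm/kg in steps of 500. Set the limit below where the harsher solute appreciably lowers yield.

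The scientist wrote back, "Why would sucrose be worse, and would the reason change any of this?"

The expert replied, "The cause is unknown. Thick sucrose washes might pull cells off, or the solution might be more concentrated osmotically than calculated. The images and osmometer address those guesses, but the plan doesn't rely on either being right. Run both, follow the more damaging one, and confirm the limit with your full cryoprotectant protocol."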